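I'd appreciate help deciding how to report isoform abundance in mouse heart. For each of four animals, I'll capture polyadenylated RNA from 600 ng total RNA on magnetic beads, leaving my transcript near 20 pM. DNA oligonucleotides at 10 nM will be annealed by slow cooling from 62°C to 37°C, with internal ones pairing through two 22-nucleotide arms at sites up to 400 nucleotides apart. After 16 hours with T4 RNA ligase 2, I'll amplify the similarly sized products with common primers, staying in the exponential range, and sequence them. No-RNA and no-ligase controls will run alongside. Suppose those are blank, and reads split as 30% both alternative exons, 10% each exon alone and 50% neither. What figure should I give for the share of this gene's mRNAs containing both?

Let's start with what a read represents. It reports one mRNA only if all its oligonucleotides were joined on the same molecule, so we should ask whether an internal one could bridge two transcripts. Each exon appears in 40% of reads, so complete scrambling would give 16% with both. We see 30%, but could partial scrambling have pulled that down from something higher?

Once one arm binds, its second site is tethered within 400 nucleotides, giving a rough local concentration of a micromolar or more. Other copies of the transcript are at 20 pM, tens of thousands of times lower. Beads concentrate the RNA, but they also anchor our transcript sparsely among unrelated messages, so bridging should remain rare. A free oligonucleotide could take the second site first, but 10 nM against a micromolar means a loss of roughly 1%, and slow cooling further favours two-armed binding.

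Next we ask whether the isoforms become reads equally well, since including an exon may require an extra ligation. If each junction sealed with 95% efficiency and each exon added one, the true share would be about 32%. We would need efficiencies nearer 80% to bring it towards 40%. T4 RNA ligase 2 can join 5′-phosphorylated DNA on an RNA template, and with a 500-fold probe excess and 16 hours, nothing here points to a large imbalance. A known mixture of synthetic isoforms would calibrate the last few points if we needed them. Similar product sizes, common primers and exponential amplification should then preserve the proportions, while the blank controls show that products require both RNA and ligase.

We should report that about 30% of this gene's polyadenylated mRNAs contain both exons, with the spread across the four mice. That is nearly twice the 16% expected from independent inclusion.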